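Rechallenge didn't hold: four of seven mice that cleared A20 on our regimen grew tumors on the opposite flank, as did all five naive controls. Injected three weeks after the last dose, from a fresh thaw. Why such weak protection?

Most likely your regimen cleared A20 without building strong memory in every mouse. Still, three of seven protected against none of five may be real partial protection, though the groups are too small to establish it (Fisher's p is about 0.2).

I'd consider these causes, in order:

- Priming was limited. Rapid, direct killing can cure with little T cell involvement. CD8 depletion during treatment tests this, and adding checkpoint blockade may help.
- Immunity hadn't recovered. Three weeks can be short after a lymphodepleting regimen, so check blood counts and wait 60 days or more after clearance.
- The challenge was too heavy or the cells differed. Use the original bank at a similar passage and the lowest dose that reliably takes. Culture for a week or two first, although full take in controls shows this thaw was viable.

The quickest clue is in your current mice. Keep measuring within humane limits, because delayed growth or regression would indicate memory. Bleed now for T cell counts, then compare protected, unprotected and naive splenocytes by IFN-gamma ELISpot against irradiated A20.

Low counts suggest incomplete recovery, while normal counts with weak responses suggest poor priming. Strong responses despite growth point to escape, so check those tumors for MHC I and PD-L1.

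For the repeat, aim for ten or more cured mice with age-matched controls.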